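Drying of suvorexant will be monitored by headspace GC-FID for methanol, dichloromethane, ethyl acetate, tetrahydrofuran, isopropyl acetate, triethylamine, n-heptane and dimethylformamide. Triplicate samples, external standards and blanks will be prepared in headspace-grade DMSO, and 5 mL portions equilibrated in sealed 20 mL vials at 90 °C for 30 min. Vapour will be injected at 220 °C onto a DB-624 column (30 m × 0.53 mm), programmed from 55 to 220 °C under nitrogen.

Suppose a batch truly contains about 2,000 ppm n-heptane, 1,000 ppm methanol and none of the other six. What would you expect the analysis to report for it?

An FID responds to nearly any organic vapour, so a peak's identity rests on its retention time. Suvorexant will stay in the vial, but DMSO and its volatile impurities will reach the column, and heating can generate traces of dimethyl sulfide and related compounds. The question is whether these could land on a target peak in meaningful amounts.

You haven't given the sample mass, but at an illustrative 100 mg per vial, the batch would supply 200 μg of heptane and 100 μg of methanol. A 10% error in methanol would need a coeluting signal equivalent to 10 μg, which is a lot for headspace-grade DMSO held at only 90 °C for 30 minutes. On DB-624, dimethyl sulfide should elute after methanol and well before heptane, while DMSO itself comes late, after dimethylformamide. Your blanks also receive the same heating. A solvent-free batch should therefore look like the blank, with a DMSO peak and perhaps a few small background peaks. To escape that check, extra decomposition would have to be caused by the sample, and suvorexant is not the sort of strong acid or reactive material likely to do that.

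The dissolved drug could also change how the solvents partition into the headspace relative to the external standards. At a few percent solute or less, though, both liquids are essentially DMSO, so that effect should be small. Heptane will give a much larger peak per microgram than methanol, because it leaves DMSO more readily and responds more strongly in the flame, but each solvent's own standard accounts for this.

I would expect the analysis to report about 2,000 ppm n-heptane and 1,000 ppm methanol, within roughly 10%, with the other six undetected or below their quantitation limits.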